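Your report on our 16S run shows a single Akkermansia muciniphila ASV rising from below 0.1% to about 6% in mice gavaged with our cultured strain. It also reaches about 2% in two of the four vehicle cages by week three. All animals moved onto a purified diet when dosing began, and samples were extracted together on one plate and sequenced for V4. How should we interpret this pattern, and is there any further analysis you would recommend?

The rise in the vehicle cages most likely reflects resident Akkermansia expanding on the purified diet, so the 6% in dosed mice can't yet be attributed to your strain. Akkermansia is common in laboratory mice and often increases when fermentable fiber is withdrawn. Your low baseline signal fits that, and different starting communities could explain why only two cages responded. V4 generally cannot separate A. muciniphila strains, so one ASV may contain both yours and a resident.

The next possibility is that your strain reached those cages through gloves, gavage equipment or bedding. Check whether they were housed beside dosed cages or handled after them. Well-to-well contamination during extraction is less likely, particularly if cagemates agree and the signal builds over time. Compare the positives with the plate map and blanks, and re-extract a few from spare pellets if they sit next to high-abundance wells.

The most useful further analysis is strain-specific qPCR on the existing DNA. Design it from your strain's genome, sequencing that first if necessary, and run it alongside a species-level assay on baseline and week-three samples, with your culture as the positive control. If vehicle mice are positive for the species but negative for your strain, resident expansion is the explanation. If your strain appears only after dosing and survives re-extraction, it spread between cages. If the marker is present at baseline, it isn't specific enough, and I'd use shotgun metagenomics or sequence isolates from a few cages. Quantitative PCR will also show whether absolute numbers rose, since percentages can climb simply because other bacteria decline.

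For now, report that the ASV increased in dosed mice and in two of four vehicle cages, with strain origin unresolved, and use cage as the unit of analysis. Next time, start the diet two to three weeks before dosing, handle controls first with separate equipment, and sample one to two weeks after the last gavage to distinguish colonization from passage.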